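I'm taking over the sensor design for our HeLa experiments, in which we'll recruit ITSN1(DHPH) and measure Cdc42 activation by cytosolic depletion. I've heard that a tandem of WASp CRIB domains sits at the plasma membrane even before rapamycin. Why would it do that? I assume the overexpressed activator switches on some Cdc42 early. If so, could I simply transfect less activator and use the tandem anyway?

The tandem does sit on the membrane at rest in this system, but my explanation is only one candidate. It may be detecting Cdc42 that's already active. It may instead be that repeating the domain amplifies an affinity for membrane lipids. The cause isn't settled, so lowering the activator would be a bet on the first idea.

If I wanted to separate them, I'd image resting cells with and without the activator. A rim that depends on it would suggest genuine activity. If the rim stayed, I'd disable Cdc42 binding in both domains. Losing it then would point to Cdc42 or a related GTPase, while keeping it would indicate off-target binding.

I don't need that answer to choose a sensor, though. Under either explanation, the fix is one WASp CRIB on dimericTomato, which partly prevents prelocalization and about doubles what a single domain gives. Around a third of the cytosolic signal should leave after five minutes or so in 100 nM rapamycin. I'll leave the activator dose alone and build the dimer.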